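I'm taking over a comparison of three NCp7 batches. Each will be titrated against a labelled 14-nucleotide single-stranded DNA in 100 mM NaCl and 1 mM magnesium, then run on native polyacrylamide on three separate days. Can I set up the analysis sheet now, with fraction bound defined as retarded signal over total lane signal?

That formula assumes that a complex always lags. It can fail when a protein pulls remote parts of a big coil together, making a particle small enough to gain speed. NCp7 does so with dilute DNA circles thousands of nucleotides long, and there my sheet would count bound molecules as free.

But there has to be a big coil to collapse. Fourteen nucleotides accommodate only about two proteins and have no remote segments to gather. Added mass and neutralised charge will govern the shift, and both slow the probe.

I'll keep the formula, subtract background, fit each day's titration separately, and compare the batches against the day-to-day spread.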